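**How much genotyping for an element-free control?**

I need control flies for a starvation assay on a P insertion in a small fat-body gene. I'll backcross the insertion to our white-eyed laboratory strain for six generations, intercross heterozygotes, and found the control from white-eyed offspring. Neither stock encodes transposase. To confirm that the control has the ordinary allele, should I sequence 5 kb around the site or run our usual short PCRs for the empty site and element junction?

**Best answer**

Accepting a chromosome because one small interval looks normal is risky when it has been cut and repaired there. A P excision can leave the site flawless yet carry a tiny indel 1–2 kb away, probably from the repair, so excision controls need the gene and flanks sequenced against their parent.

That requires the element to have jumped, however, and without transposase it can't. Your white-eyed flies will lack it through segregation, having inherited the laboratory strain's own copy of the locus from both parents. That copy never held the element, so there is no excision damage to find. Run the usual short PCRs and go ahead with the assay.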